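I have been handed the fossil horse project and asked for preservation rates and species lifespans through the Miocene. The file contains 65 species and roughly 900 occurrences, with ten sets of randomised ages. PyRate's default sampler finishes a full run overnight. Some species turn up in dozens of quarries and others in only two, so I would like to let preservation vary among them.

I will keep -mG and run the default Metropolis-Hastings sampler, since Gamma heterogeneity suits such uneven records. I would hesitate if thousands of taxa forced me onto Gibbs sampling. In that combination, -mG can leave each replicate looking settled while their preservation rates lie far apart. But my 65 species run overnight on the default sampler, so that combination never arises, and dropping heterogeneity would sacrifice realism for nothing. I will check traces, effective sample sizes and replicate agreement as I always do, then discard burn-in and pool.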